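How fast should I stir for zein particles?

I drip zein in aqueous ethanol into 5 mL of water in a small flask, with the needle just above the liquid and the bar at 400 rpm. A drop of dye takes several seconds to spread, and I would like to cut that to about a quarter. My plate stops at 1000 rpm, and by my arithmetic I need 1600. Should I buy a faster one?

Try raising the needle first. In a few millilitres of well-stirred liquid, a fall of three or four centimetres can shorten mixing about five- to eightfold. Doubling the speed can give three- to fivefold, which is also more than your arithmetic assumes. A drop released at the surface probably lingers there, while a falling one plunges into the circulation. If that circulation is weak, the benefit can disappear, so test both settings together.

1. Use every combination of three heights, say 0, 2 and 3.5 cm, with 200, 400 and 800 rpm. Measure from the liquid surface and clamp the needle.
2. Stand the flask in a flat-sided water bath to reduce reflections, and light it from behind.
3. Fill it to your working volume with acidified methyl red and thymol blue solution. Add one drop containing an equivalent amount of base, filming at 240 frames per second. Do this at least four times per combination, with fresh solution.
4. In a fixed region of each frame, calculate the standard deviation of normalised green intensity. Average the last ten frames for the fully mixed value. The mixing time runs from the drop's arrival until the trace completes 95% of its approach to that value.
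5. Judge differences against the scatter among repeats, which can be several seconds.
6. Make zein particles at the promising settings and measure size, polydispersity and yield. The fastest mixing may cost you material, so an intermediate setting could win. Keep flow rate Q and needle bore d unchanged, because wall shear rate, 32Q/(πd³), can start sensitive proteins assembling before they mix.

Those factors rest on one vessel shape and a stand-in liquid, and the explanation is unconfirmed. Your own grid will show what holds in your solvent. Check again under continuous dripping before you settle the recipe.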